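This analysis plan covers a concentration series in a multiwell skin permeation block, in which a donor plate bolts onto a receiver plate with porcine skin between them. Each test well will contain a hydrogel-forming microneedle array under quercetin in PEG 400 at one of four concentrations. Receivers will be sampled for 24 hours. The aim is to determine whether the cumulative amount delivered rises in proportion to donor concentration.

Mounting. Every array will be pressed in for 30 seconds within a 0.5 mm spacer that leaves clearance for swelling. A rigid steel sheet, perforated over each well, will go on top and be bolted between the plates. Donors will be filled and sealed only after tightening.

Rationale. Free-standing mesh weights would admit the solution but could allow needles to leave the skin before hydrating. Because PEG 400 scarcely swells the gel, affected wells would read zero at any concentration and distort the fitted relationship.

Validity. The fixture is adapted from limited Franz cell work, so a preliminary run will check clearance and retention in both central and edge wells. At takedown, we will record swelling, embedding and the methylene blue puncture pattern. Wells showing an imprint, unswollen needles and no delivery will be reported as mounting failures and repeated.

Analysis. Sampling will start by 15 minutes under sink conditions. We will regress the 24-hour amount on concentration, keeping low values from properly retained arrays, and present needle-free controls alongside.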